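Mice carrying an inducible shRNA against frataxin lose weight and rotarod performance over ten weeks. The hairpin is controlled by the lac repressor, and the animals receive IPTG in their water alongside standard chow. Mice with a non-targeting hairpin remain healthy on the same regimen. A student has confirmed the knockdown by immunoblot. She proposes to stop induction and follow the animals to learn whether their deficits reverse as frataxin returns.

**1. The inducer here is IPTG. Why does that matter?**

Withdrawal becomes hard to interpret when the inducer itself stresses the system that the knockdown has weakened. Doxycycline inhibits mitochondrial translation, so it may harm mice lacking a mitochondrial protein while sparing controls. Removing it could then mimic rescue, which calls for restoring the protein with an shRNA-resistant transgene under continued drug. Even that concern rests on limited evidence, with mixed results between labs, and doxycycline users should check it by dosing animals made deficient another way.

These mice receive no doxycycline, and IPTG is not a mitochondrial translation inhibitor. The student can go ahead with ordinary withdrawal.

**2. How should she run the experiment?**

First, she records weight and rotarod performance and collects baseline tissue from a subset. Second, she randomizes the impaired mice, balanced for sex and performance, to continued IPTG or plain water. Third, she divides the non-targeting controls in the same way, which accounts for age, practice and the change of water. Fourth, she tests all groups weekly for about twelve weeks, with the scorer unaware of allocation. Finally, she measures frataxin in nervous tissue, heart and muscle early in recovery and at the end, together with a downstream marker and neuron counts.

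**3. How should she analyze and read the outcome?**

Using each group's mean change from baseline, she calculates:

Recovery = (withdrawn − continued) in knockdown mice − (withdrawn − continued) in controls.

She reports this genotype × withdrawal interaction with a confidence interval, accounting for shared cages. A positive effect accompanied by returning frataxin supports the usual conclusion that releasing the knockdown reverses the deficits. If the mice remain impaired, she checks whether protein actually returned and whether neurons had already been lost before calling the deficits permanent.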